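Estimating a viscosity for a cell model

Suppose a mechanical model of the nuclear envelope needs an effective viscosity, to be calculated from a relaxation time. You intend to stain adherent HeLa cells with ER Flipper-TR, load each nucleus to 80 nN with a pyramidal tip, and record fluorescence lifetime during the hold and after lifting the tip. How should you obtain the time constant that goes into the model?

A time constant describes relaxation only if the signal is relaxing over the fitted interval. Under this loading, expect envelope lifetime to be higher just after the pyramid lifts than it was under load. An exponential anchored at lift-off forces a decay through that increase, and the viscosity inherits the error.

Begin with a pilot, keeping hold time and retraction speed constant. Image before contact, throughout the hold, immediately after lifting and later on. Use a two-exponential reconvolution, fixing the short component within each image and keeping the long one. For each cell's envelope, calculate:

step = first lifetime after lifting − last lifetime under load.

A positive step beyond the scatter and drift of the hold must not be fitted as relaxation. There is no standard interval to discard, because the duration of the increase is unknown.

Where the step appears, measure the time constant with a sharpened cylinder, after whose withdrawal lifetime stays level or falls slightly. Cylinders deform nuclei more and puncture at lower force, so report the viscosity for that probe without assuming an intact envelope.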